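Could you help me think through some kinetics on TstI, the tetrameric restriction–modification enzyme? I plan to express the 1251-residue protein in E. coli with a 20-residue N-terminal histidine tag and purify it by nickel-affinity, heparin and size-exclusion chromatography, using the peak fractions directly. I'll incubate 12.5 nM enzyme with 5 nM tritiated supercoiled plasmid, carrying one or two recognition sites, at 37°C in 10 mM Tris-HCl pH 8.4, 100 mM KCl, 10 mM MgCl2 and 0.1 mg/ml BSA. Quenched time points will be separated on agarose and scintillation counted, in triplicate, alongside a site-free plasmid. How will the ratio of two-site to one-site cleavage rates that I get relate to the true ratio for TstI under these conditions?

Starting with the protein, your tag adds four short tails to a tetramer of roughly 570 kDa. Histidine side chains have a pKa near 6, so they are almost entirely neutral at pH 8.4, and 100 mM KCl screens any charged linker residues. To shift your ratio, the tag would have to affect site bridging or cleavage differently on the two substrates, which seems unlikely. The columns should leave behind host nucleases, DNA and aggregates. Any inactive TstI that remains lowers the effective concentration, but you have some excess over the 5 or 10 nM sites.

Bound S-adenosylmethionine could travel with the enzyme, letting some plasmid become methylated instead of cut, particularly the slower substrate. To matter, enough would have to survive three columns and transfer its methyl group on the timescale of cleavage. That is possible, but I wouldn't assume it, and your time courses would reveal it as an uncut plateau.

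The tritium then moves from supercoiled DNA into nicked and linear products, all of which you can count. The short fragments TstI excises will run off the gel, but they carry only about one percent of the label. The site-free plasmid covers nonspecific nicking.

I expect your ratio to match the true ratio under these conditions within experimental error, with the two-site plasmid probably cut faster. Fit the loss of the supercoiled fraction for both substrates with the endpoint left free. Report the enzyme and DNA concentrations alongside it, and remember that two independent sites would already give a ratio of about two.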